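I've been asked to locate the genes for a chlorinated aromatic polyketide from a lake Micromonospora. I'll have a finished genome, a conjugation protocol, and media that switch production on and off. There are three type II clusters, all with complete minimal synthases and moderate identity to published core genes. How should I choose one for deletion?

The easy thing to compare is the equipment that all three share. But sequences retained across many different pathways probably tell me who is related to whom, more than who makes what. With sugar-bearing polyketides, the producer can fall behind on every core gene and miss the database hit to its product's structural relative. That evidence is thin and other labs' results are mixed, so for a chlorinated compound in this genus it is only a suspicion. Still, simply taking the top score could cost me months on an irrelevant mutant.

Chlorine is my distinguishing decoration. I'll search the whole genome by tblastn with characterised aromatic halogenases and see where the full-length hits lie. If just one candidate has one, my starting hypothesis will be that it makes the entire compound, even if it ranks last. I won't reserve the backbone for the top scorer. If several have one, or none does, the question stays open.

A lone halogenase is a slimmer clue than a whole sugar pathway, so I'll compare all three clusters' transcripts between the media, delete the ketosynthase that follows production, and require both loss of product and restoration by complementation.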